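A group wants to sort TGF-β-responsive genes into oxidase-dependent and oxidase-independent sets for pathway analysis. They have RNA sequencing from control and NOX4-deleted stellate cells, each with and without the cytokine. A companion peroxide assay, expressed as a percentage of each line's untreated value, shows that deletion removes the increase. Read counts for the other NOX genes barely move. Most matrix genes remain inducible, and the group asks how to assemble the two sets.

The classification is valid only if deletion actually lowered oxidant production. A cell lacking NOX4 may stop responding with extra H₂O₂ yet produce more of it constantly. NOX1 can provide this supply at a steady expression level, accompanied by an increase in the shared subunit p22phox. Nearly all oxidase-dependent genes could then be filed as independent.

Before sorting, return to the raw assay and compute H₂O₂ / (mg protein × hours) for all four groups. If the deleted cells are low in both conditions, proceed. If they are high, examine CYBA, NOXO1, NOXA1, RAC1 and the NOX2 partners in the sequencing data, and confirm changes by immunoblot. Next, deplete NOX1 transiently with siRNA in the deleted cells, verify that peroxide falls, and sequence again beside a non-targeting control. Genes that lose induction are candidates for the dependent set. Only those still induced under suppressed output belong in the independent set.

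Findings vary among laboratories, and a causal role for p22phox is unproven, so each cell system needs this check.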